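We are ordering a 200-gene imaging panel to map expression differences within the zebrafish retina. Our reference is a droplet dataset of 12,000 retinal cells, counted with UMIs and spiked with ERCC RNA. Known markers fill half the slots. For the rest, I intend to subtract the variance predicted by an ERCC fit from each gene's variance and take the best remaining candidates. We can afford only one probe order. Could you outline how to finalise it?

Your order depends most on what you subtract. Spike-ins sometimes carry considerable extra noise that endogenous RNA lacks, and the resulting penalty grows with abundance. You could lose informative, readily imaged genes. Use calculated Poisson sampling noise as the reference instead.

First, restrict the matrix to zebrafish genes and sum them to get N_i for each of the n cells. Divide each gene's counts k_i by those sums to get X_i, leaving the values unlogged.

Next, work out M = Σk_i/ΣN_i and V = ΣN_i(X_i − M)²/(n − 1). A gene with constant expression should have V/M close to one. Shortlist genes against many simulated Poisson(N_i × M) matrices, controlling false discoveries. For plentiful transcripts with mean count μ, also look for V/M above 1 + 0.01μ, which allows for slight residual noise.

Then fill the slots with high-scoring genes that have different expression patterns and suit your platform's detection and crowding limits.

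Before paying, check that scarce transcripts track V = M, or better still test a homogeneous RNA run. The supporting controls are few, and laboratories do not all agree.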